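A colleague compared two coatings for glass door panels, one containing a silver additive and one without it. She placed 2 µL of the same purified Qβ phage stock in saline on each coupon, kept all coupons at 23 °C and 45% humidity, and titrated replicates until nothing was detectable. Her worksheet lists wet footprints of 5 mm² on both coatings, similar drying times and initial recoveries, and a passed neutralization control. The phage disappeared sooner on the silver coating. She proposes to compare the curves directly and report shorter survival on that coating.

A hasty verdict that this is a spreading artifact would wrongly discard a sound comparison. That artifact arises when identical drops bead on one surface and spread on another. They then leave different numbers of infectious units per wetted area, and the denser deposit stays detectable longer regardless of chemistry.

Here, both footprints are 5 mm². Density is concentration × volume / wetted area, and all three quantities are the same on the two coatings. Her identical drops are therefore equivalent inocula, and she needs no adjusted dilutions or confined areas.

She should go ahead. For each coating, she can fit log titer against log time, excluding time zero and allowing curvature, then report when the curves cross the same detection limit, with confidence intervals. If the difference holds up against that uncertainty, she can attribute it to the coating. Silver ion release is a plausible explanation, since metal ions can shorten survival at equal wettability. The conclusion applies to purified phage dried from saline under her chamber conditions.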